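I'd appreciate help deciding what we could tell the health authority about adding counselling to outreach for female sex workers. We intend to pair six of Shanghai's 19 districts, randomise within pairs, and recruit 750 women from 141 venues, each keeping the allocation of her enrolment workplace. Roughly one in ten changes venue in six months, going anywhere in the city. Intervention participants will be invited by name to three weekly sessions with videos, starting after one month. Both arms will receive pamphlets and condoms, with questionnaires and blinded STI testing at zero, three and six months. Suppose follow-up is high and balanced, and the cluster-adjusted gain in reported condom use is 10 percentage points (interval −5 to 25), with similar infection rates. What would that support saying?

Cluster randomisation grew up around schools, villages and clinics. It relies on members staying put, on treatment remaining within its assigned cluster, and on having enough clusters to estimate their variation. A mobile urban workforce might lack the first two properties, allowing the arms to mix and hiding a benefit.

For mixing to shrink a true 20-point gain to 10, about half the contrast in exposure would have to disappear. Only one woman in ten moves, however, and only three of 19 districts belong to the opposite arm. Assuming roughly even destinations, about 1.6% would cross over. Even those controls would not receive counselling, because invitations are by name, and intervention women moving after the second month would already have had their sessions. Movement should therefore cost roughly a percentage point at most, and analysis by enrolment allocation remains appropriate.

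The third property is less well met, since three pairs give a paired analysis just two degrees of freedom, however many women enrol. That limitation is already expressed in the wide cluster-adjusted interval, provided it was calculated at district level. Counselled women might also overstate condom use, which could account for several points of the gain. Blinded STI testing avoids that bias, but six months in six districts is unlikely to resolve a modest change in infections, so similar rates neither confirm nor refute a benefit.

The health authority could be told that the trial was inconclusive about adding counselling to pamphlets and condoms. The best estimate is a 10-point gain in reported condom use, with the data compatible with anything from a 5-point decline to a substantial 25-point improvement, and no reduction in infections was demonstrated. Movement between districts is not a credible explanation for that uncertainty. A firm recommendation would need more randomised districts, perhaps through a phased rollout.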